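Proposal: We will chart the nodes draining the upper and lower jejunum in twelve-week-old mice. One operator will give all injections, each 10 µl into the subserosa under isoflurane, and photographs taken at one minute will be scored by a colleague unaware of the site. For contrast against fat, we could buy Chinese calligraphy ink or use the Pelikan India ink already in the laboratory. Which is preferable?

Review: Scoring by eye usually invites a complaint about bias, which your blinded scorer answers.

What strikes me is that two products are treated as equivalent because they look alike, when the measurement depends on how they move. Mixtures with the same colouring matter can differ in everything else, and one that is not taken up will report no route where there is a perfectly good one.

Both of your candidates would give convincing black pockets. With the India ink, though, the nodes would stay pale, and your scorer would faithfully record no drainage from either segment. You would lose the map and probably blame the operator.

Buy the calligraphy ink, and specify AMI. In this tissue it remains local and marks the draining node within seconds. The difference may lie in particle size or binder, but it is unexplained and rests on one brand of each, so add an ileal pilot of your bottle, used as supplied. It should give a compact deposit with a darkened lymphatic and node by one minute. Keep your 10 µl dose, and state in the protocol that India ink and graphite are not substitutes, because they don't visibly drain, and neither are 2% Evans and Chicago blue, which spread too far to separate your segments.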